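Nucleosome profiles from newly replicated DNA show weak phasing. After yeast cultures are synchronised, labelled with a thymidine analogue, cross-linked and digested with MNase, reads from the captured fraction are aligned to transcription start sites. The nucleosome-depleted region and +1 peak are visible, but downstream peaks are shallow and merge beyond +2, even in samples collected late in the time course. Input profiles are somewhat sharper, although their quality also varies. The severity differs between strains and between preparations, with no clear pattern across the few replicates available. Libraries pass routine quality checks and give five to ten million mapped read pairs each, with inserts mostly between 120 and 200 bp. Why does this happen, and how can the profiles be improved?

The likeliest cause is inconsistent MNase digestion, since the inputs also vary and late samples stay blurred. Standardise cell number, fixation (1% formaldehyde for 15 minutes) and spheroplasting. Digest each sample with three or four twofold MNase dilutions, and choose matched digests with about 80% mononucleosomes and a faint dinucleosome band.

Analysis may add blur and is quickest to check. Plot midpoints of 140 to 160 bp fragments, align on the +1 nucleosome from a reference map, and use genes longer than 1 kb. If the peaks sharpen, the existing data may suffice.

Poor capture could explain the gap between input and captured DNA. Compare them at equal numbers of unique fragments. If duplication is high, use more cells and fewer PCR cycles, with an unlabelled control to measure background. Deeper sequencing is unlikely to help.

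Some weak phasing is real in new chromatin, but in wild type it should largely resolve within minutes of replication. Without an effective thymidine chase, late samples can still contain freshly replicated DNA. Check each strain's progression by flow cytometry with and without analogue, and if it delays S phase, try a lower dose and recheck. EdU can activate the checkpoint in cac1Δ at doses wild type tolerates, so for that comparison, label both strains by a heavy-to-light isotope shift instead and separate replicated DNA on CsCl gradients.

Finally, score peak-to-trough amplitude against each sample's own input across three matched replicates. A deficit that consistently follows one strain is then probably biological, provided the label leaves its S phase unaffected.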